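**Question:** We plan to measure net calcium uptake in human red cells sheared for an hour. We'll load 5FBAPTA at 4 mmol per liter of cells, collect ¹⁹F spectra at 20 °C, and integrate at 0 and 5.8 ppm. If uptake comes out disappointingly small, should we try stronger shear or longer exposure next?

**Best answer:** Look first at how you get your total. A method that recognizes only certain forms scores the rest as nothing. Standard genome repeat searches do this: they find scattered elements and short repeats, miss long tandem arrays, and still return a believable sum.

Your two integrals also leave something out, so you could blame the shear for a counting error. Red cells contain a third species, probably protein-bound calcium–5FBAPTA, which is too broad to see at 20 °C. Sparse evidence puts it at about a third of the chelated calcium.

Before changing the stimulus, wash the cells in calcium-free saline, freeze and thaw them, and record relaxed spectra at 37 °C. Fit the broad peak near 7.3 ppm alongside the other two, and count it as calcium-bound.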